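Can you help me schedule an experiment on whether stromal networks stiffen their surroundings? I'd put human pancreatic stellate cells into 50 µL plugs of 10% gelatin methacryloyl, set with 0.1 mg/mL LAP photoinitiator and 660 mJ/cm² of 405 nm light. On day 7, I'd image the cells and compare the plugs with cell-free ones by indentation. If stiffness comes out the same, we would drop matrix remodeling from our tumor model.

LAP illuminated at this dose kills many human pancreatic stellate cells and stops the culture growing. Unchanged stiffness could therefore just reflect a shortage of working cells.

On casting day, incubate the flask for two hours at 37 °C in medium containing 5 mM of the antioxidant N-acetylcysteine. Give three washes in phosphate-buffered saline, harvest, and cure without delay. This improves survival and lets networks form by day 7, though it doesn't save every cell. Stain companion plugs for viability, and make your modeling decision from batches with living, spread cells.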